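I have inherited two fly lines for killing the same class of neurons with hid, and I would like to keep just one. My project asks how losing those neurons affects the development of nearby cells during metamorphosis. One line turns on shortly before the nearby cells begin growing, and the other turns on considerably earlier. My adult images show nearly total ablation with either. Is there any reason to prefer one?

An adult image records only that the neurons eventually disappeared. In pupae, their death and clearance can stretch over days, and you may find about half their membrane signal still present more than two days after the driver starts. Your lines could therefore give the growing cells very different surroundings.

Keep both until you have done the following. Combine each with membrane GFP, and dissect ablated animals and controls as growth begins, halfway through, as it ends and in adulthood. Measure the same region at the same depth, taking R as mean GFP over mean neuropil counterstain. At each age, the fraction lost is 1 − mean R(ablated) / mean R(control).

Use the line with the least material left during growth. It will probably be the earlier one, but confirm that layers form and inputs arrive correctly, since early killing can disrupt the tissue. Score your phenotype in both, because slow removal can weaken it. Evidence for the size of the delay is limited, so let your own measurements decide.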